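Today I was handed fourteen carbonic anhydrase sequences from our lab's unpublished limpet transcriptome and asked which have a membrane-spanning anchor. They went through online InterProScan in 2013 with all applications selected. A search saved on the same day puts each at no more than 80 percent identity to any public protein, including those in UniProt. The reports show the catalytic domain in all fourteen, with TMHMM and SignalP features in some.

Before using the blanks, I need to know whether the predictors ran. The web service of that period could drop transmembrane predictions when a query was identical to a UniProt entry, apparently because it served stored matches without the licensed tools. For such a sequence, I would have to run the predictor directly or force a new calculation.

That requires an exact match, and even one different residue was enough to restore the predictions. These proteins were far from identical to anything public on the day of submission. They would all have been calculated from scratch, and the TMHMM and SignalP features show that both tools were working in this batch. I can read the reports in the ordinary way, with no substitutions or reruns.

First, I will check that each protein is complete. Assemblies often yield partial coding sequences, so I will look for start and stop codons in the transcripts and compare both ends with full-length homologs. A protein with no helix and a missing end stays undetermined.

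Second, I will record the boundaries of each catalytic domain, so that I can place the helices relative to it.

Third, I will compare any N-terminal helix with the SignalP call. If they overlap, the segment may be a cleaved signal peptide, and I will not count it as an anchor on that evidence alone. A C-terminal helix beyond the catalytic domain does support anchoring.

Fourth, I will assign the labels. Proteins with a convincing anchor become "predicted anchored", and complete proteins without one become "predicted soluble". I will note that this classification concerns membrane-spanning helices and does not assess lipid anchors.

Last, I will put the helix coordinates, completeness and run date beside each label and send the table back, using the existing reports as its source.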